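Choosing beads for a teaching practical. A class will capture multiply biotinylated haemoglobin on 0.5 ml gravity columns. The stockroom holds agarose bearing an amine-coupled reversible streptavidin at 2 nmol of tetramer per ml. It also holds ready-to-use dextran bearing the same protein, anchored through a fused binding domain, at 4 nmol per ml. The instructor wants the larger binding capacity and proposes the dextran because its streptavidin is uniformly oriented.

A resin's capacity depends on both the number of ligands it carries and the number of targets each one binds. Orientation becomes a misleading guide when the anchored fusion is so sparse that a densely coupled resin overtakes it.

In this stockroom, the fusion resin is the denser of the two, with twice as many tetramers per millilitre. Its pockets are also less likely to have been blocked during attachment. Both factors favour it, so the instructor should pack the dextran as proposed. Overloading one column beforehand will establish how much to give each student.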